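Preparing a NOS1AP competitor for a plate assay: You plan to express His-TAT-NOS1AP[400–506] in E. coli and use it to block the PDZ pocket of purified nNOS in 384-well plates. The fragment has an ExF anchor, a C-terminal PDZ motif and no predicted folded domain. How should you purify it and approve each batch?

Purify it natively, following a working lysozyme-based protocol. A denaturing preparation competes for the pocket about thirtyfold more weakly, yet loses only about threefold in a no-wash pulldown, so a binding check can pass a bad batch. Titrate the fragment against 4 µM His-nNOS[1–155] and 1 µM fluorescent PDZ probe, and read polarization. Fit the competition constant using the probe's dissociation constant for that nNOS batch, expecting about 1 µM. Approve each batch only if it competes comparably to a native reference of the same construct in that assay.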